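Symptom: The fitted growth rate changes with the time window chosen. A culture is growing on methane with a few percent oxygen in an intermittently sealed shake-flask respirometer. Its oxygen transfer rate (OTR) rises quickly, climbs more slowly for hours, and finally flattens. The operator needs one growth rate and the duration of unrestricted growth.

A fit extending to the plateau understates the growth rate and overstates the duration by hours. A broad shoulder is expected with oxygen-poor gas. Headspace oxygen falls during closures and across cycles, lowering the saturation concentration C* in OTR = kLa × (C* − C), where kLa is the transfer coefficient and C is dissolved oxygen. This probably contributes to the rounding, but the evidence is thin, and the cells' oxygen affinity may also matter.

1. Plot ln(OTR) against time and fit only the straight section. Report its slope as the growth rate and its end as the end of unrestricted growth.
2. Inspect the raw oxygen signal for dips within closures and drift between them. Small dips alone do not guarantee a sharp corner.
3. Repeat with several filling volumes. Under transfer limitation, fuller flasks slow earlier and plateau lower.
4. Before blaming the medium, vary nitrate and see whether the bend moves. Rounding alone does not establish a nutrient shortage.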